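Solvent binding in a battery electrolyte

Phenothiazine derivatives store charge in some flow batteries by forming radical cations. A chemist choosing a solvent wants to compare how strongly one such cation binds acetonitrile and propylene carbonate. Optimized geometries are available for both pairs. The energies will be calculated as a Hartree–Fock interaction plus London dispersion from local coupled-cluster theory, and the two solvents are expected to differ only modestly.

A hasty comparison could mistake an error in the Hartree–Fock term for a solvent preference. The HFLD dispersion step needs a restricted determinant, which invites using that determinant's energy throughout. Yet the two choices are independent, and changing the reference can move the total by several tenths of a kcal/mol while dispersion hardly moves.

Start from unrestricted Hartree–Fock (UHF). For each solvent, subtract the UHF energies of both fragments, calculated in the full pair basis, from that of the pair. Then add dispersion obtained with quasi-restricted orbitals (QROs):

ΔE_int = ΔE_UHF + E_disp(QRO)

UHF tends to be more accurate for hydrated aromatic radical cations and comparable elsewhere. Its weakness in MP2 does not apply here.

Next, examine ⟨S²⟩ for the cation and both pairs. Only strong contamination, roughly signaled by values above 0.95, calls for QRO and restricted open-shell totals as well. An advantage for these particular solvents is not established, so test one pair with DLPNO-CCSD(T). If its energy decomposition reveals large nondispersive correlation, use that full method for the comparison.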